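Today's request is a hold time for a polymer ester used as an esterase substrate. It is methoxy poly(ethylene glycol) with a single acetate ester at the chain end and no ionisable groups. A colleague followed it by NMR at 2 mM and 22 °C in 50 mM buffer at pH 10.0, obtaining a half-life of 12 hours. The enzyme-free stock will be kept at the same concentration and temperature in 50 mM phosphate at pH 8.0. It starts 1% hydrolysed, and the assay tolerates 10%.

A hasty answer could make this shelf life far too short by borrowing the warning that belongs to 2-(dimethylamino)ethyl acrylate polymers. For those, lowering the pH protects much less than the drop in hydroxide suggests, and a fast opening phase gives way to a slower one. The likely reasons, though unproven, are that neighbouring amino groups alter each ester's surroundings and that carboxylates accumulating on the chain repel hydroxide. Such polymers need separate early and late rates at the storage pH.

My polymer has one ester and no ionisable groups. There are no amines around that ester, and the acetate leaves the chain on cleavage, so no charge builds up. Both pH values are also in the range where hydroxide attack dominates for a simple ester. Ordinary scaling with a single rate constant is appropriate.

First, I convert the half-life to a rate. At pH 10.0, k = ln 2/0.5 day = 1.39 per day.

Second, I adjust for hydroxide. Going down two pH units at the same temperature divides its concentration by 100, giving 0.0139 per day at pH 8.0.

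Third, I work out the allowance. A 10% limit corresponds to −ln(0.90) = 0.105. The existing 1% uses 0.010 of that, leaving 0.095.

Fourth, I divide the allowance by the rate. The hold time is 0.095/0.0139, or about 6.8 days.

Fifth, I make sure the buffer can hold its pH. Reaching the limit releases only about 0.2 mM acid, which 50 mM phosphate will absorb comfortably. I'll set the pH with a freshly calibrated meter, because an error of 0.1 unit changes the rate by about a quarter.

Finally, I round down and label the stock for six days at 22 °C and pH 8.0. One routine spectrum at expiry will check the label, including any small contribution from the buffer.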